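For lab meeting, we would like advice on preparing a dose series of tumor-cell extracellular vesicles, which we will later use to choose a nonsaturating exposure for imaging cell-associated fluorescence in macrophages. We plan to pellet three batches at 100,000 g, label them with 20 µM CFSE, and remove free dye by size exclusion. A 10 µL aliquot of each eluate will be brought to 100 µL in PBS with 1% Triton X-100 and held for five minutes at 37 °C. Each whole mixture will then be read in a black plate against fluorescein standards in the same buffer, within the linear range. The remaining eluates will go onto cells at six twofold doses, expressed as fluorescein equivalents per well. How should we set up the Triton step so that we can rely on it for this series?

We need this step to give us a reproducible measure of how much fluorescence goes into each well, so let's ask what could spoil that.

Incomplete lysis is the first candidate, since crowded fluorescein can quench itself. But 1% Triton is far above its critical micelle concentration, and a small aliquot of purified vesicles is very unlikely to exhaust it. Some detergent-resistant material may survive five minutes at 37 °C, but we read the whole mixture, so no label is discarded with a pellet.

Could the buffer distort the reading? Fluorescein is sensitive to pH and its surroundings, but the standards share the same PBS and detergent, and we are within the linear range. Free dye should largely be gone after size exclusion. Detergent carryover onto the macrophages cannot arise, because they receive the untreated eluate.

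The more substantial objection is that CFSE attached to protein need not be as bright as free fluorescein, and any dye still carrying its acetates is dark. That would matter if we were counting dye molecules or vesicles. We are only claiming fluorescein equivalents, however, and a constant bias would shift all six doses of a batch by the same factor, leaving the twofold spacing intact. Differences between batches could shift their curves, but we will see that in the cell readings, which are what we will use to choose the exposure.

So we should run the step as written: bring 10 µL to 100 µL in PBS with 1% Triton, hold for five minutes at 37 °C, and read it all against the matched standards. We can be quite confident that it will support this dose series without further optimisation.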